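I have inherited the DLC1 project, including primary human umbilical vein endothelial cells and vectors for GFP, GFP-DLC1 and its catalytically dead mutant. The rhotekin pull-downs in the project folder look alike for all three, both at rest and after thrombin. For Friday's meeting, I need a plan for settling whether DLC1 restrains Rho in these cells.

These blots cannot settle it, because DLC1 can block basal membrane Rho activation without reducing total RhoA-GTP. I need to watch that membrane directly.

I will pair each construct with dT-2xrGBD, which moves to endogenous active Rho, and use total internal reflection fluorescence microscopy. I will take frames every 10 seconds, for 3 minutes before thrombin and 12 afterward. For each cell, I will divide background-subtracted footprint intensity by its prestimulus average. A flat DLC1 trace at 2 minutes, with both controls rising, would reveal inhibition that the blots missed.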